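A cell biologist would naturally assume that blocking the last step of autophagy, the cell's recycling process, leaves the first alone. Yet bafilomycin, used this way to measure turnover, also raises an initiation signal, probably through reactive oxygen species. More generally, a measuring aid can turn controls into treated samples.

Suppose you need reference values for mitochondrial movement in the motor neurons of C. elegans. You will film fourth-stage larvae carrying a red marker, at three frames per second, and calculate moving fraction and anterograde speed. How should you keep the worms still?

Here too, every specimen needs an intervention that could reach beyond its intended job.

| Part | Autophagy | Transport |
|---|---|---|
| Aid | Bafilomycin | A paralytic, if chosen |
| Purpose | Stop degradation | Stop wriggling |
| Assumed untouched | Initiation | Organelle movement |
| False baseline | Drugged, fed cells | Drugged wild types |

In touch neurons, 3 mM levamisole roughly doubles the moving fraction but lowers anterograde speed by about a quarter, so the errors run in opposite directions. The mechanism is unknown, and motor neurons need their own check.

Use a drug-free microfluidic membrane for the reference values. If you need levamisole, compare membrane, drug and both, with about fifteen worms each and unchanged device pressure. A drug effect should appear in both treated groups. Never pool treated and untreated recordings.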